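Two degrees separate a good heat pulse from a poor one in fruit fly larvae carrying a heat-activated replication gene. Salivary gland nuclei begin copying DNA together after 35 °C, but straggle after 37 °C, probably because they recover unevenly from halted transcription.

Implant coatings can also be overdone. A very short layer of water-loving polymer can prevent scarring, while a thick one can aggravate it, probably by being rough. In either field, testing only the stronger treatment would discredit a sound technique.

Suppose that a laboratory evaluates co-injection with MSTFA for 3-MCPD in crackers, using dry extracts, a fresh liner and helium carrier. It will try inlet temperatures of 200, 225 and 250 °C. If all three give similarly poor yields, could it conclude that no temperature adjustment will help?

Like the hotter pulse and the thicker coat, all three trials may lie beyond the optimum. Each far exceeds MSTFA's boiling point, roughly 130 °C, so each probably removes the reagent prematurely. Their agreement would say nothing about cooler conditions, and a useful method might be discarded.

The scan must extend low enough to keep MSTFA in the liner. Response can be highest near 100 °C, falling again when the inlet is too cold. As laboratories report differing outcomes, test 70, 100 and 130 °C in quadruplicate beside the original settings. Expect only about a third of the fully derivatized response, or about half with a 2 °C/s ramp from 60 to 250 °C and 120 seconds splitless.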